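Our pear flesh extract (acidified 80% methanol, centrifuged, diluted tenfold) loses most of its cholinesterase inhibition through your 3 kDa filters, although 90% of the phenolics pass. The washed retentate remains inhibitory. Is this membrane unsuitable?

Not necessarily. Most likely the membrane is working and has retained your inhibitor. Activity in the washed retentate points to something large or aggregated, and I'd check for protein first. Acidified methanol and centrifugation leave thaumatin-like protein in apple flesh extracts, and that fraction can inhibit acetylcholinesterase. Pear may behave similarly, but that needs checking. The other strong suspect is polymeric procyanidins, possibly bound to pectin or protein. These can inhibit enzymes strongly while making up little of the total phenolics, so 90% can pass, as chlorogenic acid and other small compounds, with little activity. Folin also responds to ascorbate and sugars, which can flatter that recovery.

A small inhibitor could also adsorb to the membrane, although that fits less well if your active retentate was simply pipetted off. To check, restore the filtrate and retentate to the starting volume, then assay each alone and recombined against unfiltered extract. If recombining restores the activity, you have a real separation. If much is missing, rinse the membrane with methanol at a strength the device tolerates and assay the rinse. Use several dilutions and include a filtered solvent blank, matching pH and methanol throughout, since your diluted extract still contains about 8% methanol, which can itself inhibit cholinesterase.

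To test for protein, run both fractions, each equivalent to 20 to 35 mg of flesh, on reducing 15% SDS-PAGE with Coomassie. The apple protein runs near 33 kDa. If you see a band, check whether inhibition follows it through non-denaturing gel filtration, remembering that bound phenolics could still contribute.

To test for tannins, treat some retentate with PVPP at about 10 to 20 mg/mL for 15 minutes, spin and assay the supernatant. Loss of inhibition supports tannins, provided any protein band remains, as does a marked drop with 0.1% BSA in the assay. Relief by 0.01% Triton X-100 suggests aggregation or other nonspecific binding. Give each treatment its own enzyme control and enzyme-free blank, particularly as BSA can react with Ellman's reagent.

If you want small inhibitors, keep the filter and treat the weak filtrate activity as your result. If you want total inhibition, use the centrifuged extract unfiltered, without crediting it all to phenolics, or report both fractions. I'd change membrane only if activity is missing or turns up in the rinse. In that case, try another membrane material, or fractionate on Sephadex LH-20, eluting small phenolics with aqueous methanol and polymers with 70% acetone.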